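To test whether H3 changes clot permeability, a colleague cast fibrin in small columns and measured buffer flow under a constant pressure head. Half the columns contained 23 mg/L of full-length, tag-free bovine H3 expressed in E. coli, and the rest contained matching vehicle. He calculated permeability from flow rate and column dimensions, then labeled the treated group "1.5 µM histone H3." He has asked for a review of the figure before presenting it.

Keep the label and present the comparison as an experiment on H3. The arithmetic is correct, since 23 mg/L divided by 15.3 kDa is 1.5 µM, and the vehicle columns provide the appropriate reference.

A reviewer would have reason to object if "H3" were shorthand for type VIII-S, the arginine-rich preparation extracted from calf thymus. Several histones are recovered together from that tissue, and H3 can be a small share beside H4 and the H2 variants. The molar label would then exaggerate the dose, and a change in flow could belong to any of the components. That preparation calls for a mass dose, a description as mixed core histones and a check of the lot's contents.

Here the bovine protein was expressed in E. coli, which supplies no other core histones. The source of the confusion is absent, so there is no mass fraction to correct for. He should show the individual permeability values, give the difference between groups with its confidence interval, and list the reagent's source as usual.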